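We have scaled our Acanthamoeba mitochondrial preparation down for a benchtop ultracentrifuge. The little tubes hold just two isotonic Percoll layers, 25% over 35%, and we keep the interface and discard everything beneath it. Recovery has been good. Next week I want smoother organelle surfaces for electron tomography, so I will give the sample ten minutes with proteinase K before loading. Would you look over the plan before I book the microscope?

Your densest layer is only 35%, and digested mitochondria can pass through it into the material you discard. Proteolysis probably frees them from light membrane fragments that normally hold them up.

Shorten both layers to fit an isotonic 50% cushion underneath, and run an undigested tube alongside. Expect treated mitochondria on the cushion and controls at 25%/35%. This behavior has been shown in just one strain, so keep both interfaces until marker assays locate yours. The deeper mitochondria may be perfectly intact, which you can confirm in your micrographs.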